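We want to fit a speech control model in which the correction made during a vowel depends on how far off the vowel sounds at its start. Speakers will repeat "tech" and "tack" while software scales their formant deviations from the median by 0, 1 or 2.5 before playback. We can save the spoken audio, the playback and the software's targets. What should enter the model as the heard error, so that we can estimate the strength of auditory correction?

Start with how the playback is made. Let p be the produced deviation from the median and g the gain. The software requests g × p, but it estimates and filters formants imperfectly, adding an error e. The delivered deviation is therefore

h = g × p + e.

If, for illustration, e has zero mean and is uncorrelated with p, then

mean |h|² = g² × mean |p|² + mean |e|².

At high gain the first term dominates, so magnification can be accurate. At gain 0 only the error survives. Because natural deviations are small, this remainder can be about half their size. Entering zero in the model would credit any response to that remainder to something other than hearing.

The targets do not reveal e, so h must be measured. Run both recordings through an independent offline tracker. Average matching windows at 40–60% of the vowel and, for your predictor, at 5–30%. Put the formants on a common scale with c = 1200 × log2(F / baseline median), taking offline medians by speaker, vowel and window. The early headphone pair (c1, c2) is your heard error. Its length is D = sqrt(c1² + c2²), and each speaker's delivered scaling is R = mean heard D / mean produced D.

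The rough half is known only for mid-vowel in one implementation, so pilot gain 0. If you want deviation halved, go higher only when R is clearly under 0.5. Offline mistakes and constant offsets also enter R, so inspect tracks and verify that gain 1 gives about 1. Report all ratios, and decide in advance to exclude attenuation with R of 1 or more.

Finally, p itself may change. Follow it in stages of about 15 trials, using 95% ellipse areas to separate spread from drift. Correction that persists at gain 0 shows independence from hearing only if early heard deviation was negligible.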